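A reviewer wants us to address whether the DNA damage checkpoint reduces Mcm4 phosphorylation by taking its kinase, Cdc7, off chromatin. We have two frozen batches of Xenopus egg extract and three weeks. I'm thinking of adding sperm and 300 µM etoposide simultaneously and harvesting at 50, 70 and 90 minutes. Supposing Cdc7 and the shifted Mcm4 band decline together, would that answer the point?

It wouldn't, because those two changes can be uncoupled. In Xenopus egg extract, your schedule lowers both signals and stunts the nuclei. Inhibiting the checkpoint with caffeine recovers the Mcm4 shift without recovering Cdc7. The picture is not the same in every laboratory, so spend the first week testing both batches.

Set up eight reactions per batch at 23 °C, with sperm at 10 ng DNA/µl. Four receive vehicle or etoposide at either 0 or 30 minutes. The other four repeat these with 5 mM caffeine. Keep your harvest times, always counting from sperm addition. Probe for chromatin Cdc7, Mcm4 and a checkpoint marker, and measure nuclei at the last harvest.

Look for small nuclei or Cdc7 loss despite caffeine. Where these are confined to simultaneous addition, use the delay, provided the checkpoint marker responds. Where they never appear, retain your schedule. Where both timings produce them, or the delayed drug fails to signal, evaluate aphidicolin in the same layout. Then send the reviewer the caffeine comparison for each protein separately.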